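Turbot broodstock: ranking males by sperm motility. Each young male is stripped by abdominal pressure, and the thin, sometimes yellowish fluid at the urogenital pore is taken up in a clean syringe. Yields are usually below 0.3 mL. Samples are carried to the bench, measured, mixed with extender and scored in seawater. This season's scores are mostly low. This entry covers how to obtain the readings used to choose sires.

These scores come from sperm that leave the fish alongside urine, which can activate and exhaust them before they reach the bench.

1. Load the syringe first with four volumes of extender per expected volume of milt, so protection starts on contact.
2. Draw every drop into it, yellowish or not, because sorting wastes sperm.
3. Measure afterwards by subtracting the preload, then top up to four to one.
4. Try both routines on each male in alternating order, comparing fresh and stored motility, because this advice comes from Senegalese sole.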